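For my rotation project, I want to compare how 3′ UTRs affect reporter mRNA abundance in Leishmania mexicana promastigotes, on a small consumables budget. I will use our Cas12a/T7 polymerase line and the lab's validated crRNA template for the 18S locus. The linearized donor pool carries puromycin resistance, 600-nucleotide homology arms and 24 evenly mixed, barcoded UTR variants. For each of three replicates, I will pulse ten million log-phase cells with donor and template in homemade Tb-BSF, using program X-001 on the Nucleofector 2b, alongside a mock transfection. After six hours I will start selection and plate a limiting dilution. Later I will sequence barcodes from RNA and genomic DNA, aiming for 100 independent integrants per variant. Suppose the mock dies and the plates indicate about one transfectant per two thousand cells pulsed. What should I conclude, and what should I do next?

One in two thousand from ten million cells gives me about 5,000 transfectants per replicate, or roughly 208 per variant. With an even pool, sampling scatter is only about 14 per variant, so chance alone will not push any below 100. I would have to keep about half of each transfection in the bulk culture, which a small plating aliquot easily allows. A better buffer or more pulses would buy coverage I do not need.

Could that colony count arise without so many independent integrants? The dead mock makes weak selection or spontaneous resistance unlikely. Division before plating could make sisters look independent, but six hours is at most about one doubling, and freshly pulsed cells probably manage less. Even a full doubling would leave me near the target.

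Episomes are harder to dismiss, because Leishmania readily maintains circular DNA. Residual uncut donor could give resistant cells, a dead mock and genomic DNA barcode reads, exactly as integration would. Linearization, long homology arms and a validated guide make me fairly confident that these are a minority, but none of my readouts would tell me. Normalizing RNA to DNA corrects for copy number and uneven growth, though not for different transcription from an episome. Differences among rDNA copies worry me less, since they should average out over two hundred integrants per variant.

I conclude that the yield is probably sufficient, and I will keep the transfection unchanged and expand the three pools separately. Before paying for sequencing, I will run a junction PCR on a dozen clones from the existing plates, with one primer outside the homology arm. Pooled DNA would give a band even if integrants were rare. If nearly all the clones are positive, I will harvest RNA and DNA together from matched log-phase cultures and sequence.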